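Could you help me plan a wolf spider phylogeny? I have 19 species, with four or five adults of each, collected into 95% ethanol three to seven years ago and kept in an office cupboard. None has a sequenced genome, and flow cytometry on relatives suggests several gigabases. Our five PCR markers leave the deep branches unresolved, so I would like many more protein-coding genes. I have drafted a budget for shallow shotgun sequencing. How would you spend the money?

When a spider drops into 95% ethanol, it loses water, which probably slows RNA breakdown. Years later, enough overlapping fragments can remain to assemble transcripts. I would therefore try RNA first, since shotgun reads would mostly cover noncoding DNA and leave genes split across contigs.

Pilot a few animals, including a seven-year-old sample, and keep others as vouchers. Blot each dry, grind it whole over liquid nitrogen, and extract with 900 µl of TRIzol and 8 µl of glycogen, scaling up for large adults. Choose the extracts with the best Bioanalyzer Pico size distributions. Make amplified cDNA with a low-input protocol, prepare Nextera XT libraries, select 500–700 bp fragments, and sequence 250 bp paired ends. Assemble with Trinity, collapse at 90% identity with CD-HIT, remove prey and microbial transcripts, predict coding regions, and assign orthologs with HaMStR.

Budget provisionally for a few thousand shared genes and BUSCO recovery approaching 90%, possibly including fragmented genes. Nobody can give you a reliable failure rate, so hold spares and reserve DNA sequencing for species that repeatedly fail.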